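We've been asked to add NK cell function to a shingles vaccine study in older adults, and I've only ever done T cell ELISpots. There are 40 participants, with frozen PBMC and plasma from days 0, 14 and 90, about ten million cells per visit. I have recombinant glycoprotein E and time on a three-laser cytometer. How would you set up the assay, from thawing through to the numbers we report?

I'd measure antibody-dependent NK activation against plate-bound gE.

1. Coat high-binding plates overnight with gE (2 µg/ml), wash and block.
2. Thaw PBMC, all visits together, and rest overnight in FBS medium, since human serum contains VZV antibodies.
3. Add visit-matched, heat-inactivated plasma for two hours, then wash. Pilot 1:30 to 1:3,000 to avoid saturation.
4. Incubate 500,000 PBMC per well with anti-CD107a for six hours, adding monensin and brefeldin after one. Run duplicates, with uncoated, no-plasma and anti-CD16 controls.
5. Stain for viability, CD3, CD14, CD19, CD56, CD16, CD57, NKG2C and IFN-γ. Don't gate on CD16, which is shed.
6. Report background-subtracted CD107a and IFN-γ percentages among NK cells, and paired changes from day 0.

To isolate antibody effects, use one donor's cells throughout. For T cell help, try 18 hours with soluble gE.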